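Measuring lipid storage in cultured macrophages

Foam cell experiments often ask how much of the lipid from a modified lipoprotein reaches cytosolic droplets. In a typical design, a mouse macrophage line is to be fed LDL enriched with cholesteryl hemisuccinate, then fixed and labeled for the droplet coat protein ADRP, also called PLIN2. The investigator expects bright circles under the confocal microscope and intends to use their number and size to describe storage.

The circles do appear, but they cannot establish where lipid is held. RAW264.7 cells given human LDL bearing about 1,000 hemisuccinate molecules per particle show ADRP rings while filling with large endolysosomal deposits bordered by LAMP-2. Storage is probably mainly endolysosomal, so a ring count may exaggerate droplet numbers. Acetylated LDL, by contrast, gives true droplets with ADRP rings and no LAMP-2 rings.

Findings vary among laboratories, and you should check your own cultures. Label ADRP, LAMP-2 and neutral lipid (Bodipy) in one sample, using a permeabilization confirmed to keep all three signals. In single confocal slices, draw an intensity profile across each structure. LAMP-2 peaks on either side of a Bodipy core indicate an endolysosome. Shared rings show that ADRP alone is unreliable, whereas separate rings reveal two populations.

For scoring, first try a LAMP-2 threshold that leaves acetylated-LDL droplets negative, and count only ADRP-positive, LAMP-2-negative structures as droplets. Express each class as a share of the cell's Bodipy volume, keeping double-positive and unresolved structures apart. Until LAMP-2 has been stained, write "ADRP-decorated neutral lipid structures."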